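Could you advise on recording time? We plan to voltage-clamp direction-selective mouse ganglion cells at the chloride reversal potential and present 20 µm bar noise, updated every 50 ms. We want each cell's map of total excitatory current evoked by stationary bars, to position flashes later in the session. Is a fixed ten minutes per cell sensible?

Most people would worry about inhibitory currents, but your holding potential minimises those.

You are, though, adding many overlapping inputs into one trace, which hides their differences. Dissolving all the stain in a bacterial culture well likewise lets a heavy surface ring mask growth on the bottom. In retinal models, inputs with matching kinetics can create direction selectivity through size, orientation or surround while leaving no distinctive mark on the summed map.

That may be happening in your cells, but it misleads only someone inferring the inputs' properties from their sum. You want to know where a stationary bar evokes the most total current, and the sum answers that whatever lies beneath it.

Keep the postsynaptic recording. In a few pilot cells, compute maps from each half of the data and find how long they take to agree. If ten minutes suffices, schedule that.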